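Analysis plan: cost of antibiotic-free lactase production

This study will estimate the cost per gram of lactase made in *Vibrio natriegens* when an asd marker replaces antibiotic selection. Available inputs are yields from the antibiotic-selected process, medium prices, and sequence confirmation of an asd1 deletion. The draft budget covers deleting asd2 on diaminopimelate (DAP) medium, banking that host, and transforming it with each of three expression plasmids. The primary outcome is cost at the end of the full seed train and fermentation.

Costing will assume a bank of helper-carrying cells. A plasmid-free bank is unlikely to be achievable, since external DAP appears not to sustain this species once synthesis is lost, possibly for lack of uptake.

Before asd2 is deleted, the host will receive constitutive asd1 on a curable helper that is compatible with the editing plasmid and free of its guide target and homology arms. Editing will proceed on salt-supplemented medium under selection for both plasmids. Clones will qualify through PCR from outside the arms and sequencing that confirms loss of both chromosomal genes. DAP dependence will not be a criterion, because complementation hides it.

Since support for this precaution comes from one background, an empty-vector strain will be edited concurrently on DAP. Deletions confined to the complemented arm will be read as failed rescue, while failure in both arms will prompt checks of editing and helper expression.

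After the editing plasmid is cured, each asd-bearing expression plasmid will be introduced before helper removal. Retention and yield will be measured without antibiotics, and run cost divided by grams recovered.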